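A cell biologist would naturally assume that a labelling antibody cancels out if both groups receive it. Yet antibody against a protein secreted by endothelial cells traps that protein as it leaves. An actin-disrupting drug then appears to make secretory granules fuse together, which it scarcely does alone.

A shared reagent can act on the process being measured, and act unequally between groups.

**Exercise**

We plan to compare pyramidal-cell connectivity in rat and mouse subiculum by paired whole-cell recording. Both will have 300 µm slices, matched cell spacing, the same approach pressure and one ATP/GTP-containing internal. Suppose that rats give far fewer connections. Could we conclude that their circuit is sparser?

**Solution**

The internal, like the antibody, reaches both groups. If it suppresses transmission more in rats, species gets the credit for a difference that depends on the method.

In rat CA3, patching can mask connections, possibly because pipettes spill ATP and GTP on approach. Rates of 1% or less compare with 4–5% by nucleotide-free patching or voltage imaging. That evidence is thin, and for subiculum this is only a suspicion.

Claim only a lower detection rate for now. In each species, interleave standard and nucleotide-free internals in separate slices, allowing roughly 500 directions per condition and monitoring rundown. If this masking explains the gap, omitting the nucleotides should narrow it.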